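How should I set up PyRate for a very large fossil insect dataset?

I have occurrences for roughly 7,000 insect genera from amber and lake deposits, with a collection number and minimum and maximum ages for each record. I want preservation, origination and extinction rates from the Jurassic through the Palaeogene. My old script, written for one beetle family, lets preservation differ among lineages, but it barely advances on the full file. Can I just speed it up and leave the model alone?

Switch to the Gibbs sampler, but take Gamma heterogeneity (-mG) out of your script. On big datasets the pair can produce false convergence, probably through poor mixing. Replicates each show flat traces and high effective sample sizes (ESS) while disagreeing badly about preservation, so one good-looking run proves little. With -mG off, expect Gibbs and the default Metropolis-Hastings sampler to give nearly identical answers.

1. Include records older and younger than your interval to limit edge effects. Build ten age-randomised replicates, with all fossils from a collection sharing one drawn age.
2. Select the preservation model using -PPmodeltest. If rates vary through time, put shifts at stage boundaries, or series boundaries for a very long record. Set -pP 1.5 0 so the prior's rate is estimated from the data. That gamma prior is a different thing from -mG.
3. Run Gibbs without -mG for 10 million iterations with 10% burn-in. Extend until every ESS is above 200.
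4. Before pooling anything, plot all replicates' preservation rates together, bin by bin. Large gaps suggest nonconvergence, which pooling would pass off as dating uncertainty. To tell which you have, run independent chains on identical ages.
5. Put a manageable subset through both samplers, and confirm that rates and times follow the one-to-one line.
6. Because Gibbs reduces the resolution of diversification rates, extract each replicate's mean origination and extinction times with -ginput and analyse them in LiteRate. Begin with 200 million iterations, check convergence, and pool after burn-in.

The problem is known from some large marine genus datasets, and its frequency, size and direction are not established, so step 4 is your own check for insects. Say in your paper that preservation differences among lineages were ignored. Matching samplers do not make those differences harmless. If they matter, try -mG under Metropolis-Hastings on smaller groups, and retain it under Gibbs only if long independent runs agree.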